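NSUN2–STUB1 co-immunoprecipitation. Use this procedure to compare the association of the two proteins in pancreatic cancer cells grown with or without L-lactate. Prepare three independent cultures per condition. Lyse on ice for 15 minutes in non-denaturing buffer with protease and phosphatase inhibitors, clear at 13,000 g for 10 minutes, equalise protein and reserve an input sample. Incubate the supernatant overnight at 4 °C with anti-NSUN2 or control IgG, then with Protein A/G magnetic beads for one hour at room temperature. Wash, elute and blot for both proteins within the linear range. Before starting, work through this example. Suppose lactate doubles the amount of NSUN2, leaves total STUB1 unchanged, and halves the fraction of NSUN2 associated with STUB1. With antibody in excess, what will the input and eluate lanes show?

Begin with the inputs. Equal total protein is loaded, so these lanes report the abundance of each protein. Lactate doubles the NSUN2 band and leaves the STUB1 band unchanged.

Next consider the bait. With antibody in excess and enough beads to capture it, essentially the same proportion of NSUN2 is recovered from each lysate. The lactate eluate therefore contains twice as much NSUN2.

The STUB1 recovered depends on the amount of NSUN2 multiplied by the fraction associated with STUB1. As an illustration, let the untreated lysate contain 100 units of NSUN2, with 20% associated. This brings down 20 units of STUB1. The lactate lysate contains 200 units, with 10% associated, and also brings down 20 units. The two changes cancel.

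A third protein, such as a chaperone, could bridge the pair, since non-denaturing lysis preserves larger complexes. That would matter for a claim of direct binding, but this procedure compares association. STUB1 is recovered whether it touches NSUN2 or is held through a partner, so the predicted bands are the same.

To quantify the result, divide the STUB1 signal by the NSUN2 signal in each eluate, then compare that ratio between conditions across the three cultures. Reading the STUB1 band alone would wrongly suggest that lactate had no effect.

The expected signals, with each untreated band set to 1, are as follows.

| Sample | Protein | Untreated | Lactate |
|---|---|---|---|
| Input | NSUN2 | 1 | 2 |
| Input | STUB1 | 1 | 1 |
| Anti-NSUN2 eluate | NSUN2 | 1 | 2 |
| Anti-NSUN2 eluate | STUB1 | 1 | 1 |

The control IgG eluates should show little or none of either protein. With lactate, both input and eluate will show twice the NSUN2 and unchanged STUB1, so the STUB1 recovered per unit of NSUN2 falls by half.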